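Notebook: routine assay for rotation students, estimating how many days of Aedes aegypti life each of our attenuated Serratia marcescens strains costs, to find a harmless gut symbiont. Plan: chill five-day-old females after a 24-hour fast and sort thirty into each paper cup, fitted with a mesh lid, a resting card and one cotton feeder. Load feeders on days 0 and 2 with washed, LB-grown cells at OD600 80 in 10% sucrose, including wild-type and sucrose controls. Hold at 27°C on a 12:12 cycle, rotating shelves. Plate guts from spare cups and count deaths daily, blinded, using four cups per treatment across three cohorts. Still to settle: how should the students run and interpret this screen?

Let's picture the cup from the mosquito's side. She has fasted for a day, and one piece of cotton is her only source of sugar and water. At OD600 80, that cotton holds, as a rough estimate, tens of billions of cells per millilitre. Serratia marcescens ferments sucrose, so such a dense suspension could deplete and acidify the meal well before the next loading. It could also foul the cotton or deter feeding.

Poorer food is one cost, but what does she do when she is thirsty? She can avoid the slurry and dry out, or drink it and take another dose. If the bacteria irritate her gut, she may need more water just when she has no clean supply. Any of these could shorten her life on a strain she would otherwise tolerate.

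The sucrose control cannot correct for this, because its sugar doubles as clean water. Nor can we assume an equal penalty across strains. A female killed quickly by wild type has few days to lose to thirst, whereas one carrying a mild strain has many, so we risk rejecting the very symbiont we want.

I would give every cup, including controls, a separate feeder of sterile water, replaced daily, with the sugar feeders kept supplied on one common schedule. Hunger should still bring her to the bacteria, and the planned gut plating will confirm that. I would also run matched cups without water for each treatment to show how much restriction contributes. Students should estimate days lost from the watered cups, calling a strain provisionally harmless if it persists while survival matches the watered control.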